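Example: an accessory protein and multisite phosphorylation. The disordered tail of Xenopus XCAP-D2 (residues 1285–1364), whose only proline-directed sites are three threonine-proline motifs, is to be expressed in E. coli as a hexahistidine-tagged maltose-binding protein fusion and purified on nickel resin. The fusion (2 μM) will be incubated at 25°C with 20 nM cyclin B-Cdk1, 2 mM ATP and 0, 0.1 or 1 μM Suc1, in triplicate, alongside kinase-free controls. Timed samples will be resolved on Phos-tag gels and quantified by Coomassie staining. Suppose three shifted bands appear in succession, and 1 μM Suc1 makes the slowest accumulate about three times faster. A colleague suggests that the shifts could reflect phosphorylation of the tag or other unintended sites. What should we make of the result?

I first want to know what else Cdk1 could reach in this fusion. Maltose-binding protein does contain a couple of proline-directed motifs, but they sit in a stably folded domain, whereas Cdk1 needs an extended stretch of chain in its active site. The hexahistidine tag offers nothing comparable. To explain a major Coomassie band, a tag site would have to be modified on a substantial fraction of molecules, competing with three exposed threonine-proline motifs at only 20 nM kinase. I think that is unlikely.

Non-consensus sites in the tail deserve a little more thought, because Suc1 binds phosphothreonine and can steer the kinase towards weaker sites nearby. However, I would expect those to fill late and add further bands. Phos-tag mobility also depends on phosphate position, so three bands do not strictly prove one, two and three phosphates. Still, three bands appearing in succession from three good sites fit that simple assignment well, and the kinase-free lanes cover pre-existing species.

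I would therefore read the ladder as progressive phosphorylation of the three threonines, with 1 μM Suc1 speeding formation of the triply phosphorylated form about threefold. That fits Suc1 docking on an earlier phosphothreonine to assist later additions, although it does not by itself establish processivity. If the first phosphorylation is barely accelerated, the case for docking is stronger. A triple threonine-to-alanine fusion, tested with 1 μM Suc1, would be a simple confirmation for my colleague, and I would expect it to remain essentially unshifted.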